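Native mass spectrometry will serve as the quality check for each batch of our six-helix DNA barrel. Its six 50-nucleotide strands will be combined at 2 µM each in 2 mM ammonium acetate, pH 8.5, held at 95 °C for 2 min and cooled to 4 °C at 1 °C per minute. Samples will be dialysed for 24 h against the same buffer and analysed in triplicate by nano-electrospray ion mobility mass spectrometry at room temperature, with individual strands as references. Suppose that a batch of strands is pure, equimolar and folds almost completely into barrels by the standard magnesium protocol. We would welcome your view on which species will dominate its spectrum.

The main question is whether the barrel can form in this buffer at all. It packs six highly charged helices side by side, joined through short duplex segments. In the standard protocol, magnesium screens that repulsion. Replacing it with a monovalent ion generally takes hundreds of millimolar, and you have only 2 mM ammonium, comparable to the roughly 0.6 mM of DNA phosphate in the sample.

That shortfall is large enough to matter. As a rough estimate, it lowers duplex melting temperatures by 25 to 35 °C relative to ordinary folding conditions, before adding the penalty for bundling helices. Some of the more stable segments may still pair, but closing all six strands into a barrel will be strongly disfavoured. Slow cooling cannot overcome that, and dialysis against the same buffer will not rescue it.

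Dissociation during electrospray could also produce free strands, but gentle conditions usually preserve duplexes of this size, so it is the lesser concern. Your single-strand references would not distinguish it from failed folding.

I expect individual strands of about 15 kDa to dominate, with some dimers and other small partial assemblies, and little or no hexamer near 92 kDa. A good batch would therefore fail your check. Anneal and dialyse in roughly 200 to 300 mM ammonium acetate instead, titrating with a known good batch and confirming assembly on a native gel beside magnesium-folded material. Alternatively, fold in magnesium and exchange into that stronger buffer, accepting some residual adducts.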